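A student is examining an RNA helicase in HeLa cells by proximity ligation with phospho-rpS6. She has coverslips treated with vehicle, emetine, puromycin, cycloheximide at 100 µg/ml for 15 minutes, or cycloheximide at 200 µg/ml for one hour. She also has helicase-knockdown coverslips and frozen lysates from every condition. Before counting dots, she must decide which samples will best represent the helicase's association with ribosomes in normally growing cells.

**1. Which samples should she expect to represent the normal state, and why?**

The vehicle sample is her reference, because fixative alone can capture the association. Among the drugs, her best candidate is 100 µg/ml cycloheximide for 15 minutes at 37 °C with prompt fixation, which should give a similar count.

Choosing the firmest block would confuse keeping ribosomes on mRNA with keeping the helicase on ribosomes. Emetine and the hour of concentrated cycloheximide can deplete a translation-dependent signal. They can also raise phosphorylated eIF2α, which marks arrested initiation and suggests that the cells have changed state. The hour-long treatment belongs with puromycin, which dismantles translating ribosomes, as a disruption control.

**2. How does she establish that a treatment preserved the association?**

She counts dots per cell, takes the knockdown as background, and computes (treated − background)/(vehicle − background). She then blots the lysates for phosphorylated and total eIF2α. A treatment qualifies when the fraction is near one and eIF2α phosphorylation is unchanged from vehicle. If it misses either requirement, she should cut the time, lower the concentration or work without it.

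She also blots for the helicase and for phosphorylated and total rpS6, since a change in available epitope could alter counts without any change in association.

**3. What would support dependence on translation, and what would remain uncertain?**

She would look for substantially fewer dots in both disruption controls without a matching loss of epitope. Using fresh cultures, she should then confirm on sucrose gradients that the helicase sediments with polysomes after brief cycloheximide and moves out after puromycin.

She could not conclude that eIF2α phosphorylation drove the loss, or say whether cycloheximide dose or time mattered more. The expected pattern is also based on just one protein. A helicase recruited to stalled ribosomes might respond differently.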